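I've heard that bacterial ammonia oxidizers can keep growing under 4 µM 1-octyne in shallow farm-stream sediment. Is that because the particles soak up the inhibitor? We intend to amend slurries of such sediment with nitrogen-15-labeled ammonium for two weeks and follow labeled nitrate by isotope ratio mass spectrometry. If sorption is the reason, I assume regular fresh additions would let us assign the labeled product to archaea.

The bacteria do keep growing, and nitrate keeps forming, even with fresh additions. Nobody knows why. Sorption is one possibility, and community composition is another. Your label traces the nitrogen without identifying who oxidized it, so your assignment would still exaggerate archaeal activity.

Pair the isotope measurements with bacterial amoA qPCR at the beginning and end, with and without octyne. Should neither treatment show growth, run longer. Partition the rates only if bacterial growth is restricted to the octyne-free slurries. Otherwise, record labeled nitrate production under the inhibitor as "octyne-resistant nitrification".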